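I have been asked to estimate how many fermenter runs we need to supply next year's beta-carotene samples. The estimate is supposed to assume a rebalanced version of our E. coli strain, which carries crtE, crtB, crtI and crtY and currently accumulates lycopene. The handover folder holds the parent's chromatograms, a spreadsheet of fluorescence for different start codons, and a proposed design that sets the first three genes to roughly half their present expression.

Numbers like these come from placing different starts on one fluorescent protein. Each reflects the codon together with that coding region, probably including its mRNA folding and neighboring starts. On my genes, the same codons could be severalfold stronger or weaker and fall in another order, even with matching upstream DNA. I cannot forecast from the proposed design. I need a measured titer from a strain selected for making beta-carotene.

First I'll read the opening codons of each gene for in-frame starts that might keep translation going regardless of my edits. Then I'll order primers with N, meaning any base, at the three start positions, join all four randomized genes by Golden Gate assembly, and sequence the pool to confirm an even mix of bases.

That makes 64^4 combinations, or nearly 17 million, but I only need one good one. If a fraction f is acceptable, my chance with n colonies is 1 − (1 − f)^n. Supposing one in a thousand will do, 3,000 colonies give about 95%. Many may be inactive, so I'll pick by color first.

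For those picks, I'll measure beta-carotene, intermediates and biomass beside the parent. Leftover lycopene would suggest that CrtY is limiting. I'll sequence, rebuild and retest the best, however odd their starts look. I won't describe any gene as turned down without measuring its protein, which can rise in an operon while mRNA stays level. Any per-codon measurements will need a wide pilot dilution series for every construct, including supposed blanks.

Support for this approach comes from only a few reporters and one pathway, so I shouldn't promise a gain. If assays are scarce, I'll rank the standard start and its nine single-base variants on the gene concerned. Finally, I'll run the confirmed strain in the fermenter and divide annual demand by the amount recovered.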